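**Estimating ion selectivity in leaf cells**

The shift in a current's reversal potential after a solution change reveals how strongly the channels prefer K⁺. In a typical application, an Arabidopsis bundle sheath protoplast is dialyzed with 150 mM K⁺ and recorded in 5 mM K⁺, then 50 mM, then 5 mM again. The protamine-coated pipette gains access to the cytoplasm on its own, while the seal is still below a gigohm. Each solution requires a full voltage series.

The comparison depends on one cell surviving all three baths. Holding near the initial K⁺ equilibrium potential seems natural, but without a prior gigaseal it often brings escalating inward current and cell loss.

Instead, set the command to 0 mV before touching the protoplast, accepting that channels will be open. Let the current diminish and settle, which generally takes under ten minutes, and verify resistance with small steps. In every bath, spend 20–30 seconds at zero between sweeps. This guidance reflects one group's experience, so test survival in pilot cells before holding more negatively.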